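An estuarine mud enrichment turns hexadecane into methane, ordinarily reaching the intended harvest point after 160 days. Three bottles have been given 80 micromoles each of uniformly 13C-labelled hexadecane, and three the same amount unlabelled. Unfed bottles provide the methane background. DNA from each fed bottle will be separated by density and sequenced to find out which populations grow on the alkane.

Heavy DNA forms as cells grow on labelled carbon, and community composition shifts as the substrate is used. Both therefore depend on conversion, X. Since each mole of hexadecane can give 12.25 moles of methane, here X = (methane − background)/980, with methane in micromoles.

A control isolates the effect of labelling only when its X matches. Equal ages ensure this only if both treatments follow one curve. Small kinetic isotope effects seem to promise that, but do not establish how cells grow on nearly pure 13C.

Write the labelled time to target as sT, where T is 160 days. The factor s may be 1, but can be around 1.5. Evidence is sparse and the mechanism unknown, so monitor methane and harvest each treatment at the target X, allowing up to 2T.

Without monitoring, the dates must bracket the uncertainty. Controls need a narrow spread, on days 144, 160 and 184. Labelled bottles need a later, wider one, on days 168, 224 and 272. Measure X at harvest, then compare heavy fractions between the closest matches.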